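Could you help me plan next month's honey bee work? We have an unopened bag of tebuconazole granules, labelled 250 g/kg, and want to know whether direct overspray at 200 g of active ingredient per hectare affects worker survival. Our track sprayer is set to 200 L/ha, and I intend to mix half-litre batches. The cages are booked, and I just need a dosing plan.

Book some chemical analysis first. The label implies 2.00 g per batch, but actual content can be around a quarter lower or more than a third higher. A weak bag could pass your test without the bees ever receiving the field rate, however accurate the sprayer. How often this happens is poorly established, so test your bag.

1. Submit three representative portions for validated chromatography against a certified standard. Check recovery and replicate agreement, and repeat anything surprising.

2. For your settings, weigh 1000 × 200 × 0.5 ÷ (200 × C) grams, with C the assayed content in g/kg. If C were 200, you would need 2.50 g.

3. Sample every stirred mixture while loading and have it analysed, since granule suspensions can settle. If samples must wait, freeze them with spiked stability controls.

4. Determine the deposit at the start, middle and end of each series by weighing freshly sprayed discs. You are aiming for 2 µL/cm².

5. Multiply the analysed g/L by the measured L/ha, and confirm that this reaches 200 g/ha before drawing conclusions about survival at that rate.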